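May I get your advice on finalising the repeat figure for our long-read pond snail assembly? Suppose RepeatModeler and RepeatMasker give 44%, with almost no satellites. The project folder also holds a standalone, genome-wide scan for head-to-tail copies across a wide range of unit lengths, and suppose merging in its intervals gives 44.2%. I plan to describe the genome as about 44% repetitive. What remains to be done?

Only the write-up remains. A tiny satellite figure can mislead when tandem repeats have had no search of their own. In the long-read assembly of the slug Deroceras laeve, Tandem Repeats Finder adds over a quarter of the assembly to the usual workflow's total.

Your standalone scan already asks that question of the snail, over a broad range of periods, and its hits barely move the coverage. Mention the scan, its settings and its small contribution in your methods, and go ahead with about 44%.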